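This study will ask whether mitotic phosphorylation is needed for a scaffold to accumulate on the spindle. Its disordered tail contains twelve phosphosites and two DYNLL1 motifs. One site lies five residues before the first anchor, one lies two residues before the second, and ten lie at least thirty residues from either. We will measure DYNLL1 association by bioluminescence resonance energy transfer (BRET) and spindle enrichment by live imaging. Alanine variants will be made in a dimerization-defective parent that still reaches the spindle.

An alanine variant's binding signal reflects the changed side chain as well as the missing phosphate. Because DYNLL1 contacts about eight residues, a twelve-site variant could weaken both motifs despite intact anchors, and so exaggerate the role of phosphorylation.

We will therefore define each footprint as the anchor plus five upstream and two downstream residues, boundaries included. The primary comparison will be spindle enrichment of the parent against a variant lacking only the ten outside sites. Secondary comparisons will cover each footprint site alone and the two combined.

At matched donor and acceptor levels, retained BRET signal will be calculated as (variant − anchor-disabled control) / (parent − anchor-disabled control), with and without kinase activation. Intermediate values will not be treated as harmless.

Normal enrichment in the primary comparison will clear only those ten sites, for this readout. A joint fall in signal and enrichment will be reported as unresolved. Since evidence for flanking effects is narrow, we will then compare binding of unphosphorylated wild-type and variant fragments.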